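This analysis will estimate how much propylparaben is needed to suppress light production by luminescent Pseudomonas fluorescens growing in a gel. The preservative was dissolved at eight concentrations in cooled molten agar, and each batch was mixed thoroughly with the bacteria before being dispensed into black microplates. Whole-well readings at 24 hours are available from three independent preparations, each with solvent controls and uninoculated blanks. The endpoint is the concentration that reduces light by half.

We first considered whether the solid medium could distort the readings. That happens when an antibiotic must travel outward from a producing colony. A compound that diffuses poorly leaves luminous survivors around the perimeter, and their light masks inhibition in the center. Such assays call for a reporter in broth, with hits restricted to background readings at 24–48 hours to limit false calls from competition.

Here, the preservative was distributed throughout the agar before it set. Cells at the perimeter therefore receive the same dose as cells in the center, and there is no producing colony to compete with them. We will retain the agar format and analyze the readings as graded responses.

On each plate, we will subtract the blank mean and divide by the blank-corrected mean of the solvent controls. We will fit a four-parameter logistic curve against log concentration for each preparation and interpolate the concentration giving a relative signal of 0.5. We will report the geometric mean and range of the three estimates, without extrapolating beyond the tested doses or equating lost light with cell death.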